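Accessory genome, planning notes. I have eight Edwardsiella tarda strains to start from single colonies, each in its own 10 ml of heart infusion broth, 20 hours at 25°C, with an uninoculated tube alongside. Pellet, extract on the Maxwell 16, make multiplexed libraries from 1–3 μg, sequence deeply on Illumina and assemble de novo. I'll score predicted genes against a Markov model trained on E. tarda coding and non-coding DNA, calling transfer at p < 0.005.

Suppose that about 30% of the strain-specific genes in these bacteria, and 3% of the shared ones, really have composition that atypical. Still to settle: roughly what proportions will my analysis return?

Let's follow one cell from its colony into the broth. It adjusts, divides in rich medium at a comfortable temperature, and is probably slowing towards stationary phase by 20 hours. Its gene expression changes along the way, and again while it waits in the pellet, but we are measuring base composition, which stays put. Could it shed the genes we care about? An unstable plasmid or prophage might be lost from some descendants, but to vanish from a deep assembly it would have to be missing from the founder or nearly the whole culture. One short outgrowth makes wholesale loss unlikely.

Now we ask what company the cell has. Foreign DNA would look both strain-specific and compositionally odd, so it could inflate exactly the figure we want. If we had, say, 1,000 strain-specific genes, we would need about 170 additional foreign genes, all flagged, to move 30% to 40%. That takes a substantial amount of assembled contaminant. We start from single colonies, have a broth control, and use micrograms of DNA, which swamp traces from reagents or medium. A real co-culture should show up as an oversized assembly with contigs of odd coverage and taxonomy. Stray reads between multiplexed libraries would be sparse and would come from other E. tarda, so ordinary coverage filtering should handle them.

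Finally, the DNA is fragmented, sequenced and assembled. AT-rich islands can receive less coverage, and repeats can break up mobile elements, so we may miss a few atypical genes. Deep sequencing should still recover most of them. The threshold itself flags only about 0.5% of typical genes, which is tiny beside the expected gap.

We should therefore get roughly 30% of strain-specific genes and about 3% of shared genes, a difference of around tenfold. Those are the proportions with atypical composition, so old transfers and genes from donors of similar composition will go uncounted.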